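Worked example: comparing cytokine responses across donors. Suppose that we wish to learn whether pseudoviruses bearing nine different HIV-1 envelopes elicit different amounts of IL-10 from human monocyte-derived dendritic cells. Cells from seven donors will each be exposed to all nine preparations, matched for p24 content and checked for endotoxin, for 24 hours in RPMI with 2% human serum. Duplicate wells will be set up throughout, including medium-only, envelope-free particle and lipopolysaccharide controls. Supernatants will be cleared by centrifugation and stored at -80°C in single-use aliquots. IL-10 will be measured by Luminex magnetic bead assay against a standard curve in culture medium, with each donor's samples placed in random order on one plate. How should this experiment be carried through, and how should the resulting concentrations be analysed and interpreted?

Luminex beads capture IL-10, and a labelled second antibody gives fluorescence that rises with concentration. Plate differences shift a donor's samples together, so they do not bias comparisons within that donor.

Seed equal cell numbers, stimulate, harvest at 24 hours and thaw each aliquot once. Fit a five-parameter logistic standard curve, rerun high samples diluted, and confirm low medium-only values and a clear lipopolysaccharide response. Average duplicates, log-transform, and fit preparation as a fixed effect with donor as a block, giving seven biological replicates. If preparations differ overall, report Tukey-adjusted fold differences with confidence intervals. Responses above envelope-free particles indicate envelope-dependent induction, and consistent differences identify which pseudoviruses elicit more IL-10 at equal p24.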